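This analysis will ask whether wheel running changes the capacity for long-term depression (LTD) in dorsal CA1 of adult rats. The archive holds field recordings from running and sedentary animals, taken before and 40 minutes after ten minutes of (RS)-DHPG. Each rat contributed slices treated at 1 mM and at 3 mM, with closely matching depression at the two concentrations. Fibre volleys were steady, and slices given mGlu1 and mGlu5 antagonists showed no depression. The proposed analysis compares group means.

Group means confound capacity with sensitivity when DHPG is applied near its EC50, as happens with the customary 100 µM, which induces about half-maximal LTD. These slices received 1 or 3 mM, and tripling the concentration added nothing in either group, so the recordings already lie on the plateau.

The comparison will proceed as proposed. We will average percentage LTD within each rat, compare runners with sedentary animals using Welch's t test, and report the difference and its 95% confidence interval as a difference in DHPG-induced LTD capacity at 40 minutes.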